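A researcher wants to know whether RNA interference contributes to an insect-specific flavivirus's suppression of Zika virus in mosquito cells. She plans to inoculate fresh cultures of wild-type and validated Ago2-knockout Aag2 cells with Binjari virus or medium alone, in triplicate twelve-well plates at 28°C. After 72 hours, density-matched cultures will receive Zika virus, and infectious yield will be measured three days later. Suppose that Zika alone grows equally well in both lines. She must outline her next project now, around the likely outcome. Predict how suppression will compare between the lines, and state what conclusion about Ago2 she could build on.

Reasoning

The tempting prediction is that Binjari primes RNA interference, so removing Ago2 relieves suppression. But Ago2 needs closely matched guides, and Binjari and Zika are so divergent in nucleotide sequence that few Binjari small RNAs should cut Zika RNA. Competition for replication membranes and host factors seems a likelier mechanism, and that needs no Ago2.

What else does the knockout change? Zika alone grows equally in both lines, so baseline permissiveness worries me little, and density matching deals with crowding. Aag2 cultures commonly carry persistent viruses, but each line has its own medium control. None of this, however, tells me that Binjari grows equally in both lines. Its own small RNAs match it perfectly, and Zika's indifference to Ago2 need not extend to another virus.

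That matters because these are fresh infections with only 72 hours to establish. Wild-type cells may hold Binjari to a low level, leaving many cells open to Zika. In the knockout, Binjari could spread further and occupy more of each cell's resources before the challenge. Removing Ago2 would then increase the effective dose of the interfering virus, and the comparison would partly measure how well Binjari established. But I have been assuming that the knockout stays healthy. Binjari may be harmless only because RNA interference restrains it. By harvest these cells will have carried it for six days without that defence, and dying cells make little Zika. Density matching cannot correct damage that develops after challenge, and the Zika-only wells never meet Binjari.

I therefore expect stronger apparent suppression in the knockout, probably reflecting cell damage. That would show neither that Ago2 opposes exclusion nor that it is dispensable, because damage could hide the loss of the normal mechanism.

She should follow both lines with Binjari alone through day six, using microscopy and an MTT assay, and express each signal as a percentage of that line's mock. If both stay comparably healthy, the comparison becomes informative. Until that is shown, she has no conclusion about Ago2 to build on, and should outline the project around wild-type cells with its role left open.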